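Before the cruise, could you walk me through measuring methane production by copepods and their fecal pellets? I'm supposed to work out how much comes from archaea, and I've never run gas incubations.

I'd incubate copepods and pellets separately, with and without the methanogen inhibitor BES, and treat the difference as your first estimate of archaeal production. Rehearse ashore, because the signal is often close to the blank.

Collect animals with slow tows and a closed cod end. Rinse healthy ones and put 20 to 50, fewer if large, into 60 mL serum bottles with 50 mL of air-equilibrated, 0.2 µm filtered seawater. Start promptly after feeding, since guts empty quickly. For pellets, feed another batch above a mesh for several hours, then rinse and pipette 100 to 300 into each 12 mL vial, leaving 3 mL of headspace. Seal with preboiled butyl stoppers.

Run five replicates each, untreated and with 10 mM BES, alongside water-only, BES-only and killed controls. Incubate in the dark at collection temperature, sacrificing separate bottles at 0, 6, 12 and 24 hours, and extending pellets to 48. Check survival and keep oxygen above about 70% saturation, since stress and anoxia distort rates.

At each endpoint, shake for two minutes at a recorded temperature and inject 0.25 to 1 mL of headspace into a GC-FID calibrated from about 1 to 20 ppm. Without a shipboard GC, preserve with sodium hydroxide to above pH 12 and store inverted, treating blanks identically. Add headspace and dissolved methane, fit the slope over time, subtract the blank, and divide by the number of animals or pellets.

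BES may penetrate guts and pellets poorly, so the remaining methane isn't necessarily bacterial. Freeze parallel samples at −80 °C for mcrA transcripts as supporting evidence. If rates are undetectable, shrink the headspace or use 13C-labelled methylamine or algal food for better sensitivity. Fill bottles away from engine exhaust, and sample the room air whenever you seal a batch.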